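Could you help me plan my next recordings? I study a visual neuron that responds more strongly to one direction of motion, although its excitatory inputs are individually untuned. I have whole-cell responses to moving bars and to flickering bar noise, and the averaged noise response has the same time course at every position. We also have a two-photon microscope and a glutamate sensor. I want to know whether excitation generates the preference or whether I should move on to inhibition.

Keep excitation in play, and make mapping individual inputs your main experiment. Inputs with identical kinetics can generate nearly as much selectivity through differences in receptive field size, orientation or surround. Each bar drives many overlapping inputs, so your whole-cell map can hide all three.

Image glutamate in terminal-sized regions during bar noise perpendicular to the preferred axis, then at other orientations. Average each region's responses by bar position in 20 ms bins. Extract kinetics, center width at half maximum, elongation, and surround strength, extent and timing. Regress each against position along the preferred axis, accounting for cell and animal. Look especially for fields that widen, or turn parallel to motion, toward the side where preferred motion exits. Surround gradients can run either way.

Sum the fitted inputs to predict held-out motion responses at several speeds, then equalize one property at a time to see how much selectivity depends on it.

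These mechanisms are supported by models, and their detectability in tissue is uncertain, so check that gradients repeat in both halves of your data. Inhibition still needs its own test.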